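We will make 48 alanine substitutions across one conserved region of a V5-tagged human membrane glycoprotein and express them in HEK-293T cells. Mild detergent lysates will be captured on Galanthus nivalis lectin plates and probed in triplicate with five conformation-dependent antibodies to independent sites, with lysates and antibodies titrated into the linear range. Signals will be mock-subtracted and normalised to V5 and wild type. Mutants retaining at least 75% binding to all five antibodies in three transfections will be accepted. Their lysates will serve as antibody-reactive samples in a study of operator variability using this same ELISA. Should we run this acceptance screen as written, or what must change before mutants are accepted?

Each mutant starts in the endoplasmic reticulum, where it may fold and move on, be retained, or be degraded. Mild detergent then pools intracellular and surface protein while leaving insoluble material behind. A trafficking-defective mutant could therefore pass. That would undermine a claim about surface expression or function, but the accepted material is to be used as lysate, and no such claim is made.

The lectin selects again. It favours mannose-rich glycans, so immature forms may be enriched while some fully processed protein leaves in the wash. A substitution that removes a glycosylation site could also alter capture. However, the operator study uses the same plates and washes, so the fraction discarded during screening is also the fraction those operators will never measure. The screen examines exactly the population that matters.

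At detection, V5 normalisation corrects for differences in the amount of protein. A barely expressed mutant could give a flattering ratio of two weak signals, but mock subtraction, titration into the linear range and agreement across three transfections make that unlikely. An alanine within one epitope could cause rejection of a well-folded protein. That costs a candidate without admitting a bad sample, and a lysate that reacts poorly with one antibody is reasonably excluded anyway.

Finally, the accepted lysates pass to the operators. Mutants near 75% may fall on either side of the threshold by chance, but one whose true binding is 72% remains a useful reactive sample. Operator variability is judged from repeated measurements of the same material, so it does not depend on equivalence to wild type or on native structure outside the five epitopes.

Run the acceptance screen as written. I am confident it is fit for this purpose, because it selects for reproducible antibody reactivity in the very assay in which the lysates will be used.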